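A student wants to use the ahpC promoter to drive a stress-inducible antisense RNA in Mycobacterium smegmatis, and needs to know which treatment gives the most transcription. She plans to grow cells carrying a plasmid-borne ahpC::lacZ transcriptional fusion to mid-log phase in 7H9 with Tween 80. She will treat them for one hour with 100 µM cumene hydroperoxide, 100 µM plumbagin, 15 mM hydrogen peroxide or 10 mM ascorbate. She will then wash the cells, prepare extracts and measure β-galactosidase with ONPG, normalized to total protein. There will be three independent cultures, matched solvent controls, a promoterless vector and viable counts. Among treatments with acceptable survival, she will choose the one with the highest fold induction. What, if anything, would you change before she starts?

Her eventual product is an RNA, while her readout requires that RNA to be translated into a working enzyme. The comparison holds only if all four treatments affect those later steps about equally.

M. smegmatis doubles in roughly three hours, and β-galactosidase is stable. One hour therefore adds only about a fifth of the final pool, so a sustained tenfold rise in transcription would appear as roughly threefold. That compresses the differences, though by itself it would preserve their order.

The doses matter more. Hydrogen peroxide at 15 mM is 150 times the concentration of the organic peroxide, and it enters cells within seconds. Catalase will remove it, but at mid-log density that could take much of the hour. Meanwhile, oxidative damage can stall translation while transcripts are still being made. If protein synthesis averaged a fifth of normal, that same tenfold induction would read as about 1.4-fold, losing to a gentler treatment that induced only fourfold. Viable counts would miss this, because stalled cells have days to recover on plates. Normalizing to total protein would miss it too, since most of that protein predates treatment.

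The other worries seem smaller. Washing should remove compounds that interfere with ONPG, plasmid copy number should shift little in a third of a generation, and her controls cover solvent effects and vector background. Ascorbate could acidify the medium, but an ordinary neutralized stock avoids that.

I would keep the cultures, treatments and controls, but choose the winner by RT-qPCR of the 5′ end of lacZ, sampled at 15 and 60 minutes and averaged. Messages turn over within minutes, so this follows promoter output much more closely. She should normalize to 16S rRNA, which should be comparatively stable over an hour, and include controls without reverse transcriptase to detect plasmid DNA. I am confident this measurement better suits an antisense application, although whether it actually changes the winner remains uncertain.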